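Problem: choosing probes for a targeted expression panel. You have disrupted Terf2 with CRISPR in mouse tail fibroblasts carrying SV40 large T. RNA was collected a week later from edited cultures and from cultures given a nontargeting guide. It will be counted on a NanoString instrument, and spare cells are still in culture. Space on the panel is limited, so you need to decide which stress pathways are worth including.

A panel assembled in a hurry would omit p53 targets because of large T, and could miss one of the strongest responses in the sample. Large T holds back p53 protein but leaves the gene in place. Restraint that permits immortal growth may fail when many chromosome ends signal damage for days.

1. Check the line's history and Trp53 genotype. If p53 is only inhibited and uncapping is sustained, expect target induction and growth arrest.
2. Include Cdkn1a, Mdm2, Gdf15 and further p53 and senescence genes. Expect Cdkn1a to climb clearly. Mdm2 should climb too, by a less predictable amount.
3. Measure the size of these changes by quantitative PCR against the nontargeting controls.
4. Verify that TRF2 and its partner RAP1 have declined, and plate a colony assay. Cells that retain working TRF2 after editing can take over the pool and weaken the signal.
5. Look for several targets moving together, since Cdkn1a also responds to other regulators. A small, handpicked panel is poorly suited to enrichment testing, so save RNA for sequencing and test that ranked list against the Hallmark p53 set and a senescence set.
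6. Complete these checks before blaming large T for any flat pathway. Where possible, repeat important negative findings in nonimmortalized cells.

If you add respirometry, divide oxygen consumption by citrate synthase activity, a proxy for mitochondrial mass. Enlarged cells can respire more simply because they contain more mitochondria.

This expectation rests on narrow evidence and gives a direction only. Dependence on p53 has not been shown directly, and large T may still dampen the response, which matched primary cells would reveal. Do not assume it holds for brief or mild damage, p53-null lines, human cells or other viral oncoproteins.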